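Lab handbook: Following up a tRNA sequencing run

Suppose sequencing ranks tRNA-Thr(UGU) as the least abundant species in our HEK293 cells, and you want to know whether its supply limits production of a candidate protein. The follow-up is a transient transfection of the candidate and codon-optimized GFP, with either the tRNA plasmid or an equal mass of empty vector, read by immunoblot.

1. **Normalize both bands to total protein.** GFP is unsuitable because this tRNA increases it in HEK293 cells, despite its having almost no matching codons. Using it would hide some or all of a candidate's increase.
2. **Set each protein's empty-vector value to one.** This gives each its own fold change.
3. **Combine several independent transfections.** A loading correction cannot remove differences in DNA delivery, so take the mean.
4. **Plot candidate and GFP side by side.** Both are readouts of the treatment. Judge the candidate by its own change.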